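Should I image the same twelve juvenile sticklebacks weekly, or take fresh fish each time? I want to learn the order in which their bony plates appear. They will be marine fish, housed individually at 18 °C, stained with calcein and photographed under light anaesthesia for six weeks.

**Best answer:** Restaining an animal raises the question of whether earlier sessions change what later ones reveal. If they do, fading detection can look like development. That can happen with repeated DASPEI, which reportedly labels stickleback neuromasts unreliably. Other labs' results are mixed, so anyone counting neuromasts that way should check against siblings stained for the first time.

Your only dye, however, is calcein, which works weekly for about two months. Follow the same twelve fish, since that gives you each one's actual plate order. Stain with 0.2% calcein for 10 minutes, wash twice and image, counting any calcified sliver as a plate. The limit of one exposure per fish concerns DASPEI, so your six sessions can go ahead.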